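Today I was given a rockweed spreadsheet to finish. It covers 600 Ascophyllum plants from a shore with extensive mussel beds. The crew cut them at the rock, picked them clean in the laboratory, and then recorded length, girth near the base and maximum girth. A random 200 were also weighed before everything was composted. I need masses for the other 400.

The natural first choice is length times maximum circumference squared. Is there any reason to avoid it? It fails in permanent plots when mussels pad the bundle and separating byssus-bound shoots breaks plants needed next year. These plants were harvested and cleaned before taping, so no shells were included and nothing will be remeasured. Using basal girth would only cost me precision. I will regress ln(mass) on ln(length × maximum circumference²) for the weighed plants, inspect the residuals, and predict the rest with a bias-corrected back-transformation.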